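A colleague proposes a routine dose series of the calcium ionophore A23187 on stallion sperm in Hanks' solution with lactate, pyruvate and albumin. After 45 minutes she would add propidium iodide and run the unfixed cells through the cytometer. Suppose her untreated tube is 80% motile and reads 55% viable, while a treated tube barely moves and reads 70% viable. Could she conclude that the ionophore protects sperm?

She could not, because her control would have more swimmers than living cells. In this medium, live staining places the viability of highly motile stallion sperm about 20–30 percentage points below motility, so a treatment that stops them can look protective.

She should read motility and viability together on the control and look for clumps. Given a clear shortfall, she should label with LIVE/DEAD fixable red for 30 minutes, fix in 2% paraformaldehyde and wash. Next come 10 minutes in 1% Triton X, another wash, and resuspension in Accumax dissociation solution before acquisition.

"But why do the live ones go missing?" she may ask. "And if you're wrong about that, would I do something else?"

They probably stick together and are rejected by the single-cell gate, although that mechanism isn't proven. The advice holds either way: swimming shows that the reading is too low, and this preparation brings it within a few points of motility. She should fix and disperse the whole dose series and confirm the agreement on her control.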